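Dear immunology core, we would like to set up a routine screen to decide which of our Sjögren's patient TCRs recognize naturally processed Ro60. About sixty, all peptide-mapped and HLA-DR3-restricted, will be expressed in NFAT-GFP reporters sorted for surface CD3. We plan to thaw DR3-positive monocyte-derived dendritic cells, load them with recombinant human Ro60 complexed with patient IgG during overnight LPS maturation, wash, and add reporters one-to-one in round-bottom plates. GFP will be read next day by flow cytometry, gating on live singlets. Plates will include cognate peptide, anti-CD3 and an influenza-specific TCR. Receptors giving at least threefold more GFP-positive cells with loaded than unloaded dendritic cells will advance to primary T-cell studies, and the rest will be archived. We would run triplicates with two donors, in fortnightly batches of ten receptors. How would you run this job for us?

Archiving a good receptor is the mistake you would be least likely to notice, so I am asking how it could happen on a plate that looks healthy. Poor reporter function or missing DR3 would show up with anti-CD3 and cognate peptide. LPS eventually reduces antigen uptake, but your complexes arrive during maturation, when Fc receptors should still capture them. Patient IgG could shift which epitopes survive processing, although that is a relevant route in Sjögren's, so I would keep it.

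The unloaded cells trouble me more. Ro60 is a ubiquitous self protein, so human dendritic cells already contain it. They can deliver their own proteins to class II molecules through autophagy, and thawed cultures also contain dying cells for the survivors to engulf. Unloaded cells may therefore already display naturally processed Ro60 on DR3. As an illustration, a sensitive receptor might give 30% GFP-positive cells without loading and 60% with it. It would fail your threefold rule precisely because it recognizes what you are looking for.

Would anything on the plate warn us? Peptide and anti-CD3 would work, and the influenza receptor would stay quiet because its antigen is absent. Both donors would supply Ro60, so they could agree on the wrong answer. The raised background could easily be dismissed as tonic signalling or alloreactivity. I cannot predict how many epitopes are displayed this way, but the losses could fall on your most sensitive receptors.

I am fairly sure this risk justifies two changes, and would otherwise run the screen as proposed. First, I would test every reporter on unloaded cells with an HLA-DR blocking antibody, to reveal recognition hidden in the baseline. Second, I would advance threefold responders but hold back from archiving any receptor with a DR-dependent baseline, retesting it on matched DR3-positive presenting cells with and without Ro60 knockout. Those whose response disappears with knockout and returns with added Ro60 should also advance.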